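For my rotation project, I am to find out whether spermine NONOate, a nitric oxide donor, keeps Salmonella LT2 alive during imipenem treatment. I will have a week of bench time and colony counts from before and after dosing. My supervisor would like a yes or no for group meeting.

Most people would reach for LB and stop there. But NO that hardly protects Salmonella in rich broth saves most cells in minimal glucose. That's known for one strain, so I'll check mine.

I'll grow log-phase cells in both LB with 4% glycerol and E salts with 0.4% glucose. Each gets 750 µM donor, 12.5 µg/ml imipenem, both or neither, and I'll compare surviving fractions within each medium at 2.5 hours. I won't answer "no" from broth alone, and my slide will name the medium.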